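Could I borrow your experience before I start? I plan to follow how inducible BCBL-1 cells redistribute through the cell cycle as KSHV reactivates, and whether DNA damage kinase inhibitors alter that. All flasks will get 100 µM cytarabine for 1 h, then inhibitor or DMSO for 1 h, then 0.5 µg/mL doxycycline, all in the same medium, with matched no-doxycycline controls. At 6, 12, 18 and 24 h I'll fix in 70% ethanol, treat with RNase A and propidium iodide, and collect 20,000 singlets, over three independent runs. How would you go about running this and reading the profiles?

The obvious reading would be that differences in G1, S and G2/M between doxycycline and control flasks reflect reactivation, and that inhibitors reveal which kinases drive them. But the cytarabine stays in the medium throughout, and 100 µM is far above what stops host DNA synthesis. Could matched controls rescue that? They share the block, but you can't measure redistribution in cells that can't progress.

S-phase cells will stall where they are, G1 cells will collect at the G1/S boundary, and G2/M will tend to empty. Expect similar profiles with and without doxycycline, probably with growing sub-G1 debris. Stalled forks also activate the damage kinases, so inhibitor effects could simply reflect cytarabine toxicity.

If the aim was to keep viral DNA from inflating the propidium iodide signal, ganciclovir is a better choice. It depends largely on viral kinases for activation, so it should disturb host replication much less. Pilot a dose that suppresses viral DNA by qPCR while leaving uninduced profiles and growth unchanged, remembering that it also suppresses late lytic events.

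Then keep your timings and controls, confirm induction with a lytic marker, acquire on a linear scale, and fit phase fractions with sub-G1 reported separately. Compare the doxycycline effect within each inhibitor across the three runs. An EdU pulse would distinguish active from stalled S phase.

As written, you would mostly measure cytarabine arrest, so replace or omit it before starting.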